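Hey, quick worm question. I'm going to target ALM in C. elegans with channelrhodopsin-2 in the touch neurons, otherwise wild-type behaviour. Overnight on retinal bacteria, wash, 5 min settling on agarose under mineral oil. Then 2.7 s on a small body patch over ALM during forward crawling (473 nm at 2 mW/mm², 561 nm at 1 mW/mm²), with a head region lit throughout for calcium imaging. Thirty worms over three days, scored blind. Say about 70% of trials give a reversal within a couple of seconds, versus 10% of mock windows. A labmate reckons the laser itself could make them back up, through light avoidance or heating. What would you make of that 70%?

Channelrhodopsin-2 with retinal opens within milliseconds at around 1 mW/mm² of blue light, and depolarising ALM triggers the anterior touch response, which is a prompt reversal. Worms do also avoid light through LITE-1, but that response is strongest in ultraviolet and violet. At 473 nm it generally takes brighter, longer or broader illumination to produce frequent, fast reversals, and 561 nm does very little.

Your pulse is only 2 mW/mm² of blue on a small body patch for 2.7 s. The head, where light most readily provokes backing up, is lit during the mock windows too, so any effect of that is already included in your 10%. As for heat, a patch of roughly 0.005 mm² receives about 15 µW from both lasers together. A nearly transparent worm absorbs very little of that, and the agarose and oil carry it away, so I'd estimate warming well below a tenth of a degree. Neither effect is a plausible source of a 60-point increase.

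I'd read the 70% as a channelrhodopsin-driven touch response from the ALM region, about seven times the background rate, and a very reasonable figure for this stimulus. Report it against the 10%, using the worm as the unit of replication. A no-retinal group is the usual way to document this for your labmate, and I'd expect it to sit near the mock rate.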